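A microscopist would naturally assume that DNA structures restored by a nuclease inhibitor had previously been degraded. With mirin and reversed replication forks, that can overstate degradation, because the drug also affects a competing restart pathway and possibly steers more forks into reversal.

A neuroscientist might similarly expect a chloride channel blocker to keep chloride out. It can instead raise internal chloride, probably by changing the cell's voltage and increasing entry elsewhere. Both readouts combine an intended action with an unintended one.

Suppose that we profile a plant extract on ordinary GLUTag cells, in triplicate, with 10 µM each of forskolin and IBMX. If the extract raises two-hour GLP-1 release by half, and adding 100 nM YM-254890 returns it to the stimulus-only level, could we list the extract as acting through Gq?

This is attribution by subtraction, which charges all of a drug's effects to its nominal target. Alongside the extract's pathway runs the forskolin/IBMX response, feeding the result as fork restart and voltage do above. An overall reduction of one third would mimic complete blockade of the extract.

The listing would be unjustified, because YM itself depresses forskolin/IBMX-evoked secretion in this line, even at this dose. The mechanism is unresolved. Retest as follows.

1. Stimulate with 300 nM PMA, which YM spares.
2. Include basal, PMA and PMA-plus-extract wells under both vehicle and YM.
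3. Confirm an unchanged PMA response and a detectable extract effect.
4. Calculate the percentage boost within each treatment, and propose Gq only if YM reduces it.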